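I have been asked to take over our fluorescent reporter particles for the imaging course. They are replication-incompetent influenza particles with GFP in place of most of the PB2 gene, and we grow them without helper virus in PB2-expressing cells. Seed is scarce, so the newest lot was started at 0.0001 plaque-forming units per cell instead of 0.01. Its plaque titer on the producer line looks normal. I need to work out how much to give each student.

I would normally dose by plaque titer, but our cells supply PB2, so particles missing the reporter segment should form plaques too. With so little seed, most early infections involve one particle, and those missing the segment can multiply unrepaired. I will measure reporter RNA in both lots by RT-qPCR, in replicate, and divide by the mean of segments 5 and 8. If those two agree and the ratio has fallen, I will suspect loss. I am extrapolating from interfering particles, so I will set doses by counting green cells.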